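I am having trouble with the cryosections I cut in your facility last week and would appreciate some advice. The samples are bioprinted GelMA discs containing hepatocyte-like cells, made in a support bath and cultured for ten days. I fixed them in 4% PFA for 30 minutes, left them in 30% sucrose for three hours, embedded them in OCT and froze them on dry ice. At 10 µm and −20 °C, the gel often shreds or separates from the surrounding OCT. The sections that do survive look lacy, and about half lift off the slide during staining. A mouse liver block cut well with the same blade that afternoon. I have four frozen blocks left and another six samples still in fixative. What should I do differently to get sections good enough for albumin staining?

The likeliest problem is too little infiltration followed by slow freezing. GelMA is mostly water, so ice crystals leave it lacy, and OCT that only coats the surface pulls away. The good liver sections largely clear the blade and cryostat. If your bath was gelatin microparticles, the discs may also be much softer and more porous than cast GelMA, probably because trapped particles melt out, so some laciness could remain even with good freezing.

Move the six fixed samples into PBS now, since prolonged fixation can mask albumin. Take two through 15% sucrose for a few hours, 30% overnight, 1:1 30% sucrose and OCT for four hours, and pure OCT overnight, all at 4 °C with gentle rocking. Embed in fresh OCT and freeze in isopentane chilled with dry ice. A little food coloring in the final OCT makes the gel easier to find. Process the other four once this works.

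Let blocks equilibrate in the cryostat for 30 minutes, then cut at 14 to 20 µm. Start at −20 °C, going colder if the gel smears and warmer if it shatters. Collect on Superfrost Plus or gelatin-coated slides and dry for one to two hours. Stain them flat inside a hydrophobic pen ring, with gentle pipetted washes.

Try those cutting settings on one frozen block first and look at an unstained section. If holes persist at different temperatures and thicknesses, they are probably ice damage or pores left by the bath, which need not follow the print path. To tell them apart, freeze a cast disc of the same ink alongside your next samples. Holes found only in the prints point to the printing. Thawing a block in 30% sucrose and reinfiltrating may improve cutting, but it won't repair the holes.

For albumin, permeabilize with 0.1% Triton X-100 and block with normal serum from the secondary's host, checking that your primary doesn't recognize that species' albumin. Avoid BSA, and include cell-free gel and no-primary controls. If the longer-fixed samples stain weakly, try citrate retrieval at pH 6 and about 80 °C, as boiling encourages lifting.

If sections still fail, stain a piece of disc whole, with overnight antibody incubations and long washes, and image it by confocal. That usually shows the outer 100 µm or so well.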